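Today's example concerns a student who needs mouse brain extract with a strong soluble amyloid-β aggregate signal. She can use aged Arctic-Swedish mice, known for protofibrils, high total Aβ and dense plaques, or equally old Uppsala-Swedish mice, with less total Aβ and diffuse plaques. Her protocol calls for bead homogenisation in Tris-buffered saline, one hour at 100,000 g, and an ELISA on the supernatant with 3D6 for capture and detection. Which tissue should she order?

Most people would begin with the line known for protofibrils and plentiful Aβ, and here they would be right. She should order Arctic-Swedish tissue.

Recall when that instinct lets us down. After a spin of only 16,000 g, large aggregates remain suspended, probably including pieces of diffuse plaques broken up by the homogeniser. Dense cores mostly go to the bottom. A line whose Aβ aggregates rapidly into loose deposits can then give the strongest signal, even with less total Aβ and fewer small oligomers. That is why we consider plaque compactness and spin force together.

Now look at her protocol. She spins at 100,000 g for an hour. The large material that would favour the diffuse line goes into the pellet before anything reaches her plate. Her assay sees aggregates that stay soluble at high force, and for those the dense-plaque line is the sensible starting choice. She has no reason to switch lines or to add a lower-speed comparison.

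So she proceeds in the ordinary way. First, she homogenises a pilot sample at a fixed ratio, say 1:5, keeping it cold. Second, she runs her spin and lifts off the supernatant without disturbing the pellet, recording its volume. Third, she assays a dilution series alongside standards and blanks, and finds the dilution factor that gives her target signal. Fourth, she multiplies that factor by the supernatant volume to learn how much working extract one brain supplies. She divides the volume she needs by that yield and rounds up to get her order. Finally, she prepares the batch identically, aliquots it, and checks a thawed aliquot against the fresh reading.

Evidence comparing these lines is limited, and a model's reputation supplies no exact yield, so the quantity comes from her own dilution series. If that signal is adequate, she carries on with the experiment.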